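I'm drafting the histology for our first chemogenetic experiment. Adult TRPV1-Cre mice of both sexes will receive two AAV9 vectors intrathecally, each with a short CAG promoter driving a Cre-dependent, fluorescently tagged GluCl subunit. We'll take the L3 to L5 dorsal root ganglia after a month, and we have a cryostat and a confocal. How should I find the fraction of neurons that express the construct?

Start with what your marker is attached to. A label built into a working protein can be only as plentiful as that protein. If cells hold little of it, a detection method that responds to quantity will record some expressing cells as empty, and the tally will partly measure the method's sensitivity.

In your ganglia the carrier is a membrane channel, which probably accumulates less than a soluble reporter. Intrathecally delivered GluCl can leave too little tag per neuron for reliable scoring, even with immunostaining. That rests on qualitative experience, but the likely error is downward, and you might abandon a delivery method that works.

Make RNAscope for the tag's mRNA your primary readout. Check that the eGFP probe matches your tags, especially if they're recoded. Treat fixed, RNase-free cryosections with hydrogen peroxide and protease, hybridise for two hours at 40°C, then amplify, develop and costain for neurons. Check RNA quality with a positive-control probe, and process neighbouring sections with a negative-control probe, whose mean background plus two standard deviations is your threshold. Score about 300 neurons per animal, reporting positives as containing mRNA for either subunit. Finally, inject Cre-negative mice with both vectors and count them identically to measure leak.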